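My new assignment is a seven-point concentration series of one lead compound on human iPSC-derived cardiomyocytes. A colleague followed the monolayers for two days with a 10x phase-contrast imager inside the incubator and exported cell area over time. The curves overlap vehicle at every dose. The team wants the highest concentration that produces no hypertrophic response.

I can't name that concentration from these curves. Even endothelin-1 may leave these cells the same size, and a severalfold transcript rise could also slip past an added proBNP stain. I will repeat the nontoxic doses for 24 hours without serum and measure reference-normalized NPPA and NPPB by qPCR in four or five differentiations. Endothelin-1 and the milder bryostatin-1, at 10 nM, must both register. Then I'll report the highest dose up to which both genes' upper confidence bounds remain beneath a threshold drawn from vehicle scatter.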